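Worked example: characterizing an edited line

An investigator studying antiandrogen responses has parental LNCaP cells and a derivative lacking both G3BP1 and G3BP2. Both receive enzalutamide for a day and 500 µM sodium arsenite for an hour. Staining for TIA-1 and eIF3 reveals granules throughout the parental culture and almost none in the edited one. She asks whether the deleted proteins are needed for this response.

The deleted proteins are core nucleators of arsenite-induced granules, so the conventional dose is appropriate. Strong arsenite misleads when the target is a supporting factor such as the androgen receptor, whose depletion merely slows assembly and must be examined early, under enzalutamide plus roughly 20 µM arsenite. Raising the arsenite dose does not bypass the loss of both G3BP proteins. The investigator should keep her protocol, count granule-positive cells across independent replicates, and conclude that G3BP is required under these conditions. Restoring G3BP1 provides the usual check on specificity.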